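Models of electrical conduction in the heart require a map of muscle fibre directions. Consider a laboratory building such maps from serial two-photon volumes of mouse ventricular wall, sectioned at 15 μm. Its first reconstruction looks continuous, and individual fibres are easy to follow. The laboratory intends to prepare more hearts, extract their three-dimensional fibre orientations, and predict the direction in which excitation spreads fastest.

The prediction inherits any shear in the volume. Adjacent planes may agree within 20 μm while the ends of the stack differ by a few hundred microns, largely in one direction. A slip of 2 μm per section tilts a vertical fibre by nearly 8°. Registering the muscle to itself risks erasing real obliquity along with the error.

Provide a reference at embedding by adding fluorescent agarose spheres, roughly 90 μm in diameter, at a few hundred per plane. A sphere's successive cross-sections are concentric, so their apparent movement measures drift.

Fit each bead's centre and uncertainty σ, and pair nearest neighbours across physical sections. With one plane anchored at zero, find all offsets d simultaneously by minimising

Σ[(x_bi − x_bj) − (d_i − d_j)]²/(σ_bi² + σ_bj²),

where b indexes beads and i and j index planes. Treat y likewise. Subtract the offsets, confirm that beads withheld from fitting stand upright, and only then extract orientations for the model.

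Drift magnitudes are known from a single instrument and should be measured locally.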